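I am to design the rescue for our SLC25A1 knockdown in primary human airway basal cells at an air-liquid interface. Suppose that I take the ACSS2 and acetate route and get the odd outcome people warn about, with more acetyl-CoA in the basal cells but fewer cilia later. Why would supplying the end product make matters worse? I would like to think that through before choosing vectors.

The effect is real: this bypass suppresses ciliated differentiation beyond the knockdown itself, although ACSS2 boosts total acetyl-CoA. Its cause remains unresolved. Acetyl-CoA from ACSS2 might not serve the same purposes as that from ACLY, or excess ACSS2 might injure the cells. Fewer cilia in the knockdown would not distinguish those ideas.

Fortunately, I can pick a rescue without settling this. Citrate brings back part of the differentiation once the cells have SLC13A5 to import it. I'll express that transporter, supplement with citrate, confirm the intracellular rise, and score ciliated area and FOXJ1 mRNA around week three.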